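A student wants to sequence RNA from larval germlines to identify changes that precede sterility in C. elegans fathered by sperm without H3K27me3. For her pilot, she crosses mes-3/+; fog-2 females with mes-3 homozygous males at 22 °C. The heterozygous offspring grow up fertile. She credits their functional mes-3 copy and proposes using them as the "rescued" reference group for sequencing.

**Does the pilot justify calling these animals rescued?**

It does not. The sterility reportedly needs mothers that are mes-3/+ and also homozygous fem-2(ts). With those mothers, roughly three quarters of heterozygotes become sterile despite their functional copy. Her use of fog-2 and warmer rearing should be questioned before she credits zygotic MES-3.

**How should she produce the larvae?**

She should draw both parents from mes-3(bn35)/hT2-GFP; fem-2(b245ts), kept at 15 °C. L4 hermaphrodites transferred to 24 °C produce the mothers, which must be GFP-positive and unable to self. Fathers grow at 15 °C and are either GFP-negative homozygotes or their heterozygous control brothers. Mating and rearing take place at 15 °C. Before sequencing, three independent crosses should confirm frequent adult sterility from unmarked sperm alone.

**Which expression comparison answers her question?**

She should compare marked with unmarked sperm within one offspring genotype, stating the maternal background and temperatures. Otherwise she may profile germlines that were never going to fail. Evidence on alternatives is thin, so she should use fog-2 only after validating it beside this cross.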